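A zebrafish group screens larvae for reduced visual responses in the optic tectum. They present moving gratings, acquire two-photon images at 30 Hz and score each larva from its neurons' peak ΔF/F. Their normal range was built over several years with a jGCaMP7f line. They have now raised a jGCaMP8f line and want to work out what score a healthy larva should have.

A recorded peak is the largest sample of overlapping, decaying spike responses. Suppose each spike adds amplitude A, decaying with time constant τ. With linear summation at firing rate r, the sustained signal averages A × r × τ. Shorter decay can therefore outweigh a larger A.

Next, sample every T seconds. For an instantly rising transient, averaging over sampling delays gives a captured fraction of (τ/T)(1 − exp(−T/τ)). This also falls as τ shortens, and T is 33 ms here.

Both terms matter, so the conversion depends on stimulus and frame rate. In anaesthetized mouse V1, 30 Hz grating peaks for jGCaMP8f, 8m and 8s are roughly 0.4, 0.85 and 1.9 times those of jGCaMP7f, despite larger single-spike responses. How much each mechanism contributes is unsettled, and these factors are unverified for fish.

Image healthy larvae from both lines with identical gratings, frame rate, trial count and analysis. Then calculate new benchmark = old benchmark × (jGCaMP8f score / jGCaMP7f score). Set normal limits from the spread among healthy jGCaMP8f larvae.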